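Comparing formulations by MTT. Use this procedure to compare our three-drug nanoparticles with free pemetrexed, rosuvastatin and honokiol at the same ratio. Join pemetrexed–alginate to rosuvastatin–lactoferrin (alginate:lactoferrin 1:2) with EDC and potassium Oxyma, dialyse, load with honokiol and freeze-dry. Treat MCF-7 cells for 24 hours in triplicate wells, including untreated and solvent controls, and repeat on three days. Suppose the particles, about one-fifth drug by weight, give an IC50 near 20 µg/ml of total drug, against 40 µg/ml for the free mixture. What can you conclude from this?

Let's first work out what the cells receive. At 20 µg/ml of drug we have about 100 µg/ml of particles, including 80 µg/ml of carrier. That is roughly 53 µg/ml of lactoferrin and 27 µg/ml of alginate.

Could the carrier explain the gain? It would have to supply a substantial part of the 50% loss of signal. Lactoferrin binds iron and can slow breast cancer cells, but we have under 1 µM for only 24 hours, and marked effects generally need more protein or more time. Alginate binds calcium, but its roughly 0.14 mM of carboxyl groups can remove little from ordinary medium. We have no blank particles to prove it, but carrier toxicity is unlikely to account for a twofold shift.

What about the coupling chemistry? EDC cross-links lactoferrin as well as attaching the drugs, but the excess hydrolyses in water. Its urea product, Oxyma and potassium are small and soluble, so dialysis should leave far too little to matter. Freeze-drying adds nothing toxic, and our solvent control covers the vehicle.

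Finally, could the materials distort the readout? Honokiol is a phenol and might reduce a little MTT directly, but it is present in both arms, and that effect would make cells look more viable. Neither polymer is likely to suppress formazan appreciably at these levels. Honokiol also binds serum and plastic, so the particles may keep more of it available, but that would be a real benefit of the formulation.

We can conclude that the nanoparticles are about twice as potent as the free mixture, per unit of total drug, at reducing MCF-7 metabolic viability over 24 hours. Better delivery is the likeliest explanation, perhaps mainly of honokiol, since the other two drugs must first be released. Blank particles would confirm the carrier's small contribution, while claims of synergy, receptor targeting or tumour selectivity would need separate experiments.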